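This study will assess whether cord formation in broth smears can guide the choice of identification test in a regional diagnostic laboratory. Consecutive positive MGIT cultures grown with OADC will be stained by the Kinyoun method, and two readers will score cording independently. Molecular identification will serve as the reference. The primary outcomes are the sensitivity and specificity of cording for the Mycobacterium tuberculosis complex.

Cording can be scored only in material that remains on the glass. Heat-only fixation allows extensive loss during staining, which could lower apparent sensitivity. The primary analysis will therefore be restricted to slides given UV-C after heat, a treatment that makes the medium's albumin bind the smear in place.

Drops of 30–50 µL will be spread to 1 cm, air-dried and held at 65°C for 2 hours. Uncovered smears will then receive about 2.1 J/cm², equivalent to 10 minutes at 3.5 mW/cm². The backup will be at least 4 hours of germicidal light in a closed cabinet. All slides will be considered infectious.

Before enrollment, exposure will be set using a triplicate time series with shielded controls, counting 100 fields per coded slide at 1,000×. Sparse cultures will be checked separately for weakened staining. Every batch will include sterile medium, because the effect of extra retained debris on false positives is unmeasured.

Slides without bacilli will be repeated and, if still empty, reported as unevaluable. Both outcomes will be presented with 95% confidence intervals.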